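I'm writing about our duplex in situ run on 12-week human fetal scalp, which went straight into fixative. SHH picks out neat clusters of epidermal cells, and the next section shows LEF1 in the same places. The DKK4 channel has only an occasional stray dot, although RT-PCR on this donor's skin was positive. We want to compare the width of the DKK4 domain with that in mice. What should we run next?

There is probably no domain to measure. Human placodes normally show only background DKK4 before culture, even with LEF1 present, and your PCR may reflect mere traces.

Keep SHH as your landmark and test the probe on living fetal skin exposed to WNT3A (250 ng/mL) and RSPO2 (500 ng/mL) for around 20 hours. Expect obvious induction over a vehicle-treated piece, which will itself gain slight signal. If that happens, describe DKK4 in your scalp placodes as below detection, without claiming complete absence. Otherwise, investigate the probe and treatment before comparing species.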